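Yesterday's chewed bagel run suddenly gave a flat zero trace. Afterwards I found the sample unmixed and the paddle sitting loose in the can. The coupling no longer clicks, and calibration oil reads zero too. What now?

The paddle almost certainly isn't being driven, most likely because the coupling's retaining clip or spring has broken or jammed. A stiff lump of bagel could have overloaded it. Stop running samples, don't recalibrate, and check these in order:

- Switch off, unplug and try a new paddle. If it clicks in and holds, the old paddle's head was damaged and you only need to discard it.
- Inspect the coupling with a torch. Dried bagel can hold the catch open, so clean it with a damp swab and a soft brush.
- If it still won't click, or it slips on the shaft, order a replacement coupling, sending the manufacturer your serial number and a photo. Avoid tape or glue, which can put the paddle off centre.
- Power up and watch an empty run, if the guard allows. If the shaft doesn't turn, or oil reads zero with the paddle turning, book a service for the drive or torque sensing.

After the repair, redo the zero and confirm that the oil reads within tolerance. Discard yesterday's run and check traces since the last good oil test for dropouts.

To avoid a repeat, break up the bolus in the fluid before loading, start at low speed and give the paddle a gentle tug to check that it has latched.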